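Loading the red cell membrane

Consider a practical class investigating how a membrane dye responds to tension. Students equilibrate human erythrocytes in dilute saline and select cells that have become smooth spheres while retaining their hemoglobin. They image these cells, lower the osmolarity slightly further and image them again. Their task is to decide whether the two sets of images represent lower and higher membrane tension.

The two sets can be read that way, provided the cells remain sealed. Swelling is an unreliable guide when a cell has spare surface to draw on. A neutrophil can open its folds, and a biconcave erythrocyte can round up, with little change in tension. Results for folded cells vary among laboratories, so anyone using them should check with tether measurements.

Here, the cells were already smooth spheres at the first image. A sphere encloses the greatest possible volume for its area, and mature erythrocytes have no internal membrane stores. Further water entry therefore stretches the membrane and raises its tension.

Proceed with the ordinary paired comparison. Subtract each cell's first dye reading from its second, and report the mean difference with a confidence interval. Include an exchange at unchanged osmolarity to control for flow and bleaching. Keep the dilution small, since the membrane tolerates only a few percent of area strain, and discard any cell that loses hemoglobin, because lysis releases the load.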